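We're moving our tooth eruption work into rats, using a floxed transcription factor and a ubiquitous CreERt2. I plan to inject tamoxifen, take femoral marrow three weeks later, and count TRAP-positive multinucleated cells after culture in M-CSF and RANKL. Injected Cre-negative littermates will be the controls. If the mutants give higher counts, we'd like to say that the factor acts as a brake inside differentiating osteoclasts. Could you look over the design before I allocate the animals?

Reserve some rats of each genotype that will never be injected. In mice, marrow taken after body-wide deletion can yield extra osteoclasts even when deleting the same genes in cultured macrophages has no detectable effect. That is reason to check your rats before placing the brake inside the differentiating cells.

Run the injected group as planned. From the reserved animals, expand marrow macrophages in M-CSF for six days, then divide each preparation between 4-hydroxytamoxifen and vehicle. Start with the mouse conditions of 300 nM for three days, followed by three days in fresh medium, always with M-CSF. Verify deletion by genomic qPCR or immunoblot. Then seed equal numbers into RANKL and score them as you do the injected group, against identically treated Cre-negative cells.

If counts rise by both routes, you have support for an intrinsic brake. If they rise only after injection, report no detectable role from the macrophage stage onward. If you can't spare the extra rats, describe any increase as greater osteoclast-forming capacity of the mutant marrow.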